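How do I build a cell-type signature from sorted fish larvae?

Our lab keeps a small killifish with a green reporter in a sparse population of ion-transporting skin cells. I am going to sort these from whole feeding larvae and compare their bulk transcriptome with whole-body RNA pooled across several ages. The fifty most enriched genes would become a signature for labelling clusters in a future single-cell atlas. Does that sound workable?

Check what those fifty genes are before they name any cluster. For one zebrafish sensory accessory-cell reporter, this design on microarrays ranks pancreatic enzymes highest, even with GFP-versus-PE gating, and some authentic markers appear only around 100 to 150 or later. Your killifish might do likewise, in which case the signature could label the pancreas.

Collect reference larvae at the age you sort. Pass reporter fish and nontransgenic siblings through the same gate, and use qPCR to measure pancreatic elastase and a known gene of your skin cells in each collection, the matched larvae and the pool. Hold off on dissection until you have those numbers. Where elastase remains enriched over matched larvae, experiment with a tighter gate if siblings give positive events, or with removing the viscera if they do not. Retain a change only if elastase goes down and the known gene holds up.

Look up the tissue of each leading hit, and put aside blocks from unrelated organs. Remember too that a whole-body reference understates genes your cells share with other tissues. Screen candidates from at least the top 150 by whole-mount in situ hybridization, and build the signature from those you can see in the labelled cells.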